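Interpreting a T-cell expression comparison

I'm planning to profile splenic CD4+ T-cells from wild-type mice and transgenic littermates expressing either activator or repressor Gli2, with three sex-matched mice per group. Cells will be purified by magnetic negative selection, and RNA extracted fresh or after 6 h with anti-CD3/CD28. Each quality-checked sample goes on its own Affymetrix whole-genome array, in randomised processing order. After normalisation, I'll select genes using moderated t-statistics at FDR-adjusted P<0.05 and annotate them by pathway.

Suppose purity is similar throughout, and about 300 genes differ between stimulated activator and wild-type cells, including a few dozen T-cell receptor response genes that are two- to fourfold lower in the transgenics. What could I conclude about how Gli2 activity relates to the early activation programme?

The first consideration is whether noise could generate this list. Testing roughly 20,000 genes at an unadjusted P<0.05 could yield about 1,000 chance hits, but with FDR control, the expected number among 300 is roughly 15 or fewer. Assuming a rough between-mouse standard deviation of 0.25 log2 units, three mice per group give a standard error near 0.2 for a difference. Two- to fourfold changes are 1 to 2 log2 units, or about five to ten standard errors, and moderation guards against accidentally small variances. Hybridisation artefacts would have to track genotype across separate, randomised, quality-checked arrays and also favour receptor response genes, which is implausible.

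Timing and saturation could also affect the comparison. Immediate transcripts such as Fos peak within about an hour, whereas many cytokine and activation transcripts are well induced at six hours. First division takes roughly a day or more, so differential expansion cannot explain the gap. Probe saturation would tend to compress differences. A single stimulated time point cannot separate a weaker response from a shifted one, but the deficit at six hours stands.

Finally, the cells might start in different states, since equal CD4 purity does not guarantee equal naive and memory proportions. Producing this result through composition alone would require at least a two- to fourfold change in the subset supplying those transcripts. A shift that large should leave a signature in the fresh samples, which also allow a genotype-by-stimulation contrast to distinguish reduced induction from a lower baseline.

The supported conclusion is that sustained Gli2 activator expression alters the early activation programme of CD4+ T-cells and dampens part of the transcriptional response to CD3/CD28. Opposite changes in repressor cells would support a similar role for endogenous Gli activity, although they are not required for this finding. The arrays do not establish that these genes are direct Gli2 targets, or whether the effect arises during development or in mature-cell signalling.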